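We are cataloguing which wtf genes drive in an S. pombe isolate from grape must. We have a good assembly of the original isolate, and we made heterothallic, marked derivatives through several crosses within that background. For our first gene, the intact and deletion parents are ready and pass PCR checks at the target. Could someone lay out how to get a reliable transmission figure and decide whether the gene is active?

Start by sequencing the target's closest paralogs in both actual parents. Your assembly describes their ancestor. During later crosses, gene conversion could have turned a paralog into an antidote that reduces or conceals drive, and your PCR would miss it.

1. Rank the other wtf genes by protein similarity to the target's poison. Prioritize antidote-only copies, which lack the short poison transcript or its start codon near exon 2. Include imperfect matches.

2. Amplify the target locus and every candidate from each parent with primers in unique flanking DNA. Sanger-sequence the whole genes, since gels miss substitutions and short reads can be misassigned. Consider long reads if there are many candidates.

3. Align each allele to your assembly, the other parent and the driver. Look for copied tracts, especially in the last exon, and compare repeat counts and C-terminal residues.

4. If you find a suspect, use another verified stock or delete that locus in both parents. Cross with and without it, because similarity does not establish suppression.

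5. Measure T, the fraction of viable spores carrying the driver. From the suppressor-free cross, calculate the fraction of unprotected spores killed as k = 2 − 1/T.

6. Predict the suppressed cross with T = 1/[2 − k(1 − p)], where p is the fraction of driver-free spores inheriting a fully effective suppressor. With recombination fraction r between the loci, p is r if only the driver parent carries it, 1 − r if only the deletion parent does, and 1 if both do. Estimate r from driver-bearing spores alone, since killing distorts the rest. In a double heterozygote, expect spores lacking both genes to be depleted.

7. If there is no drive, test a single integrated copy in a divergent isolate against an empty-vector control before declaring it inactive.

Laboratory evidence for newly converted suppressors is sparse, and their frequency is unknown. This screen also cannot detect unrelated suppressors.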